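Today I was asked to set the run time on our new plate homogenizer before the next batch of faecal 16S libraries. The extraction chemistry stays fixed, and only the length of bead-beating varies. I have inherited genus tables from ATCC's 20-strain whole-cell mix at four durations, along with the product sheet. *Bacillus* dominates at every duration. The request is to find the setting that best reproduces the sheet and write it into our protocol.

I doubt that sheet is a safe target. This product can give roughly fivefold excess *Bacillus* under otherwise sound protocols, so tuning towards its nominal 6% could spoil lysis of real specimens.

I'll run another supplier's whole-cell mock at all four durations, in duplicate. If its genera land within about threefold of their copy-number-adjusted shares while ATCC stays badly skewed throughout, I'll choose using the second mock and report ATCC unranked. Little is known about the excess, so I'll also request a fresh lot and check *Bacillus* by qPCR.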